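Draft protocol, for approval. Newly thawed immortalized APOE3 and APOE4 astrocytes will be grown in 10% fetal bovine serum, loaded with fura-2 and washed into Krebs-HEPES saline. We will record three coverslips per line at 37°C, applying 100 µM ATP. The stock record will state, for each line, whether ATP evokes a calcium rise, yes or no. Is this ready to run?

Comments. The cells change environment shortly before testing, and a quick adjustment to handling can be mistaken for an inherent trait. That does happen in these lines. A few minutes without serum raises APOE3 peaks to APOE4 levels, probably through lipoprotein loss, hiding a roughly 2.5-fold difference. A comparison of peak sizes would need 10% serum present.

To mislead you, though, the shift would have to change what you write down, and you are recording only whether a response occurs. Both lines respond with or without serum, so a taller APOE3 peak earns the same yes. Saline is suitable, and the draft can go ahead.

1. Load, wash into Krebs-HEPES and allow 20-30 minutes for de-esterification.
2. Record a baseline, then apply ATP.
3. Enter yes for each line whose F340/F380 ratio rises clearly above rest.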